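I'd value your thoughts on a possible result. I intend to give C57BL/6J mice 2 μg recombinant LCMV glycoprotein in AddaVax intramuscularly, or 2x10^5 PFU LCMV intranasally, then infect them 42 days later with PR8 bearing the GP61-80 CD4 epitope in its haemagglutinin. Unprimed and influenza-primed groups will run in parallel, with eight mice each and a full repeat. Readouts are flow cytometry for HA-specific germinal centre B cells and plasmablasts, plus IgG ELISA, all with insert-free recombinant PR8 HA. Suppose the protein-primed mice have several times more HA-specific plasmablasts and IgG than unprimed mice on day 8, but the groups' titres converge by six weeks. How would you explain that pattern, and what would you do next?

The two groups should start with similar naive HA-specific B cells but very different amounts of help. As rough estimates, an unprimed mouse has a hundred or so GP61-80-specific CD4 cells, whereas priming leaves thousands or more. A tenfold to hundredfold advantage is three to seven divisions, or about two to three days. That matters on day 8, when plasmablasts are expanding quickly. By six weeks, primary helpers have long caught up, and early IgG, with a half-life near a week, has fallen roughly thirtyfold.

Could antibody against the priming protein inflate the signal? Insert-free HA excludes binding to the shared peptide. A shared purification tag could contribute, but only if both constructs carry one, which is easily checked. ELISA saturation could also mimic convergence, but is unlikely with titres taken from full dilution curves.

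The likeliest explanation is that memory CD4 cells help HA-specific B cells presenting the linked epitope, accelerating an early, largely extrafollicular response without raising the lasting titre. Next, I would challenge primed mice with insert-free PR8, including adjuvant-only controls, and expect the advantage to disappear. Then compare day 8 and 15 germinal centres and Tfh cells, and six-week avidity, neutralisation and marrow plasma cells, to see whether equal titres conceal differences in quality.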